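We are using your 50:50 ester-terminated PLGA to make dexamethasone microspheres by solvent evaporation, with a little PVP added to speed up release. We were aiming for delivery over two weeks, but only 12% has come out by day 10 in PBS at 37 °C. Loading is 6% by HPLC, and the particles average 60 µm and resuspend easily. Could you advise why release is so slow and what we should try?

The likeliest cause is the polymer's normal lag phase. Dexamethasone diffuses very slowly through dense PLGA, and ester-terminated 50:50 grades often take three weeks or more to start eroding. A little PVP rarely overcomes this, as much of it washes out during manufacture.

For two-week delivery, we suggest an acid-terminated 50:50 PLGA of about 10 to 20 kDa (inherent viscosity near 0.2 dL/g), which hydrates and degrades sooner. Compare it alone and blended 1:1 with your current grade, keeping the loading the same.

Before reformulating, rule out a limitation in the release test. Dexamethasone dissolves to only about 0.1 mg/mL, so keep it below roughly 0.03 mg/mL, or about 2 mg of microspheres per 5 mL of PBS, and replace the medium regularly. If release picks up in a larger volume, saturation was holding it back. The drug can also degrade in warm PBS, so extract and assay some day 10 particles. Finding about 88% still inside confirms slow release, while much less points to losses in the assay.

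If you need to keep this grade, reduce the particle size to 10 to 20 µm or introduce pores by double emulsion, checking for a larger burst and lower loading. Keep your current study running to five or six weeks, as it will show where the lag ends.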